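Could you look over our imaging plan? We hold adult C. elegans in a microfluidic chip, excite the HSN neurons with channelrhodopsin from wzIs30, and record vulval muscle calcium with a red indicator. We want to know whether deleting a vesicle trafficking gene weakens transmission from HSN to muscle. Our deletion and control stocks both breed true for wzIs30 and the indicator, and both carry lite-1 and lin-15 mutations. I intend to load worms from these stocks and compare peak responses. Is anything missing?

Change the animals you load. Two copies of wzIs30 disturb HSN development in some worms, and a malformed neuron could produce a small calcium peak even if its release machinery works. Your control stock corrects for this only if the deletion leaves susceptibility unchanged, which you cannot assume. With one copy, HSNs normally develop properly and still respond to light.

1. For each background, build a partner strain that lacks wzIs30 but keeps the indicator, lite-1 and lin-15.
2. Mate males homozygous for wzIs30 to hermaphrodites of the matching partner strain.
3. Select late L4 hermaphrodites with neuronal YFP, which identifies them as cross progeny.
4. Feed them all-trans retinal for 24 hours before recording, leaving some untreated as controls.
5. Image HSN cell bodies, processes and vulval synapses in both genotypes.

Set up new crosses for every session, since selfing brings homozygotes back. If the deletion animals still have abnormal HSNs, smaller peaks cannot be assigned to transmission alone. The damage has only been described qualitatively, so image both transgene doses to judge its extent in your strains.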